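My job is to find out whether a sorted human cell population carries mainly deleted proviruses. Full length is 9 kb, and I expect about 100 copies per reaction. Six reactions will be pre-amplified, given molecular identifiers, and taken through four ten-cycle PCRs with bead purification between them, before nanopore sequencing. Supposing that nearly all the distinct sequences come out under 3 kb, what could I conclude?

That result would match a ready-made artifact, in which the faster competitor wins through sheer repetition. Such an explanation can seem unanswerable, because almost any assumed difference becomes enormous when raised to the fortieth power. But the difference is still assumed, and the calculation takes no account of restarting the process along the way.

If I let it persuade me that 9 kb molecules never had a chance, I could dismiss a real excess of deleted proviruses as PCR bias.

In fact, this schedule keeps products from 0.7 to 10 kb at library yield, probably because each round has new reagents and fewer primer artifacts. So, provided I use 1.0× beads, transfer 10 µl of each 30 µl eluate, and extend for ten minutes at 65°C, mostly short sequences would be real evidence of mostly short templates. They wouldn't give exact proportions, or exclude rare full-length copies. I'd compare the deduplicated lengths with a small limiting-dilution set, remembering that it also under-recovers long templates, and fractionate only if it revealed long proviruses that my pooled reactions had missed.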